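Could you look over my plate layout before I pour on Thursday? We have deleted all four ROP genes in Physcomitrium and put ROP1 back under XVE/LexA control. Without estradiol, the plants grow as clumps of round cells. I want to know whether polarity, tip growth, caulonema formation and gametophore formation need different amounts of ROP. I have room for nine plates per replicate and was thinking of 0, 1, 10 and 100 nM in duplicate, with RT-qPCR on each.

Move most of those plates below 1 nM. The entire recovery can happen there, with a doubling of dose separating developmental states, so your layout might show only null and rescued plants.

Pour 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus 1 µM. Keep that last plate, because some lines need it for full induction. If it adds expression or rescue over 5 nM, titrate between 1 nM and 1 µM. The low range rests on one ROP2 construct, so recentre in twofold steps if yours differs.

Preculture on about 1 nM to obtain protoplasts, regenerate for two days, and transfer. Confirm that solvent controls revert and wild type is unaffected. Score cell shape, subapical cell length and caulonemata at five days, then gametophores at four weeks on ammonium-free medium at matching doses.

Rank the processes by the lowest dose restoring each, since RT-qPCR may not separate visibly different low-dose cultures. Where transcript is measurable, divide it by the summed wild-type abundance of all four ROPs. It may plateau below that total or overshoot enough to impair growth, so measure it before blaming weak induction.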